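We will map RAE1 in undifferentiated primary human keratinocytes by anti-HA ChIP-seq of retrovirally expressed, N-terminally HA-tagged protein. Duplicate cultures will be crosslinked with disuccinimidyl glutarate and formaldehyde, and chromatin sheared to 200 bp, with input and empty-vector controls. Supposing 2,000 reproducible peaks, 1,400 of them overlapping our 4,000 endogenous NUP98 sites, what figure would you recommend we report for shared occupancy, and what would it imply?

Let's draw two circles. We have 1,400 RAE1 peaks in the overlap, 600 with RAE1 alone, and about 2,600 NUP98 sites with no RAE1 call, assuming peaks pair roughly one to one. The percentage depends on which circle we divide by, so we need to name it.

Could the HA tag prevent RAE1 from binding NUP98? RAE1 is a beta-propeller that grips a short NUP98 motif, and a tag could in principle disturb it. But if that binding were largely lost, we would expect few peaks or peaks elsewhere, and we would need another explanation for 70% landing on NUP98 sites. The result itself makes serious disruption unlikely. Subtler effects of tagging or overexpression could add or remove some peaks, so we should not read much into the 600.

Could both antibodies simply recover sticky, active chromatin after double crosslinking? Input and empty-vector controls deal with shearing bias and nonspecific anti-HA recovery, although not all incidental crosslinking of the expressed protein. Chance is a poor explanation too. Even if we confined both proteins to roughly 20,000–50,000 accessible regions, we would expect about 8–20% of RAE1 peaks to overlap. Reaching 70% would require a common bias towards a much smaller set, which is less likely than two known partners occupying the same places.

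We should report that 70% of HA-RAE1 peaks, 1,400 of 2,000, overlap endogenous NUP98 sites, and give the reciprocal figure of about 35%, 1,400 of 4,000, alongside it. This implies that most detectable RAE1 chromatin association occurs at a subset of NUP98 sites, consistent with their acting as a complex in undifferentiated keratinocytes. The remaining NUP98 sites need not lack RAE1, since the two ChIPs may differ in sensitivity. Showing simultaneous occupancy would take sequential ChIP, and showing recruitment would take depletion of one partner.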